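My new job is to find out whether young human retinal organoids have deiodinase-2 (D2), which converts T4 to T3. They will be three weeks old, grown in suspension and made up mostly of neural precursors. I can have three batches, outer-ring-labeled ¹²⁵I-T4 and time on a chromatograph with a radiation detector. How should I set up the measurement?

The product forms inside cells, so where I collect it matters. Any test that demands something beyond the activity I care about will overlook samples that fail only that demand. Protein from endotoxin-free bacteria can look inert on cells reporting through one endotoxin receptor and still stimulate immune cells, probably because its contaminants use another receptor.

Sampling medium would demand that T3 both escape the degrading enzyme deiodinase-3 (D3) and leave the tissue. Cerebral organoids around day 20 can release no detectable T3 despite active D2, possibly because precursors hold on to it. I can only suspect this of retinal precursors, but it would have me calling an active enzyme absent.

So I'll measure D2 in sonicates, with unlabeled T3 to compete for D3. My pilot will use 50–100 µg protein in 200 µL, with 20 mM dithiothreitol, about 100,000 cpm tracer, 1–2 nM T4 and 10 nM T3. After 1–3 hours at 37°C beside tissue-free blanks, I'll extract everything with two volumes of cold methanol for chromatography. I'll also sample medium from intact siblings given tracer. Labeled T3 in the sonicates alone would confirm that medium misses the enzyme here too.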